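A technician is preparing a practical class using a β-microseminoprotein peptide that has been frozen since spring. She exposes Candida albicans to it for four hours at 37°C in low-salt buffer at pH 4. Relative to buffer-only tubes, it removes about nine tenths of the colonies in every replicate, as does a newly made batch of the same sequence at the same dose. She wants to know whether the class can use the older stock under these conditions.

**1. When can a comparison with buffer alone mislead?**

It can mislead when stored peptide kills poorly, probably because trace calcium has bound to it. Such a lot needs testing with equimolar EDTA against EDTA alone before rejection.

**2. Does that concern apply here?**

No. Her stock already kills as well as new material, so there is no missing activity to recover.

**3. What should she do?**

She should report the ordinary result, 100 × (1 − peptide colonies / buffer colonies), and use the stock for the class as it is.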